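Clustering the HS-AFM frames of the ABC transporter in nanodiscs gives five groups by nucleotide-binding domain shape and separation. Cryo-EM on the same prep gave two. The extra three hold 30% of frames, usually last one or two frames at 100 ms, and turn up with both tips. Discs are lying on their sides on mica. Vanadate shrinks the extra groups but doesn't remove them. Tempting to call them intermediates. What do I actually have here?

My best bet is that you have two states, plus frames in which a flexible or rocking molecule looks like something else. Two tips argue against a tip defect, but motion artefacts would appear with both. Vanadate doesn't settle it either, since clamping the domains together reduces wobble as well as cycling.

The likeliest contributor is motion during imaging. A disc on its side can rock or roll, changing the apparent separation, and a domain moving mid-scan produces a hybrid shape. Even a rigid particle shifting between scan lines gets a distorted outline that can pass for another conformation. Next comes real flexibility, since inward-facing transporters often sample a range of separations that cryo-EM averages or discards and clustering chops into groups. Catalytic intermediates come third. Lifetimes of one or two frames are at your detection limit, so these data can't yet establish them.

Start with the order of events in the movies you already have. Intermediates should mostly connect open and closed, whereas rocking and flexing should mostly return to the state they left. Mid-scan switches also fall between states, so inspect those frames for a break along a scan line. Then check whether the extra groups coincide with changes in disc height or outline, which would indicate rocking or shifting.

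The most useful control is to simulate movies from just your two cryo-EM structures, including the disc, rocking and realistic noise, and cluster them identically. Render line by line, giving each line a fresh small shift and rotation from the frame's starting pose, scaled until the edges are as ragged as yours. If five groups emerge, you don't need extra states to explain them. A good fit to a static intermediate model wouldn't settle it, since distorted edges can decide that fit too. Also run 3D variability analysis on the cryo-EM particles, including intact ones you discarded, to look for a continuum.

Next session, compare apo, ATP and ATP with vanadate, adding a hydrolysis-deficient mutant if you have one, and shrink the scan to reach 30 to 50 ms. A real state should keep its shape and lifetime in milliseconds, while scan artefacts will still last about a frame. Groups equally common in apo don't depend on turnover.

For now, report two principal conformations with 30% transient, unassigned frames, and show the separation histogram for each condition.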